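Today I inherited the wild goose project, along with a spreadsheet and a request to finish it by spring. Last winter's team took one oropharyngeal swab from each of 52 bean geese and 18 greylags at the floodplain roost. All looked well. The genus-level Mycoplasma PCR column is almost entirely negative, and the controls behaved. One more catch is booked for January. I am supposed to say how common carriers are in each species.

Sheets like this arise when a chicken sampling habit is carried over to geese. The PCR works, but the swab bypasses the cloaca, where healthy wild geese commonly carry their mycoplasmas. I could get these negatives even if most birds were carriers.

In January I will therefore sample the cloacal lining, gently rolling a sterile synthetic swab 1–2 cm inside the vent. Swabs will travel cold in PCR-compatible medium and reach a −20 °C freezer that day. I will keep the genus 16S screen, with an internal inhibition control. Positives need testing for M. anserisalpingitidis, then M. anseris, M. anatis and M. cloacale, with 16S sequencing for leftovers and partial rpoB sequencing to confirm some of the first.

I will give positives over birds tested by host and site, keeping last winter's figures separate. Support for the site preference is modest, especially in greylags, so I will request paired swabs from some birds and see which site finds carriers that the other misses.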